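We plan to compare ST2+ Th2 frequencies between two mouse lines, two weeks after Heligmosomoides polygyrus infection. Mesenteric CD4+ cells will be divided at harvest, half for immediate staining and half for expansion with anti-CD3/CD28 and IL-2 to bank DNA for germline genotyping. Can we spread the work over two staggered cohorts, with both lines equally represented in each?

Batch variation is the usual concern, but balanced cohorts keep it from masquerading as a difference between lines.

What caught my eye was that cells primed in the animal will be activated again, which can change what they become. When such cells are grown to obtain ST2+ Th2 cells, IL-2 plus IL-33 suffices, and anti-CD3/CD28 reduces their proportion and number by an unknown route. For that to distort a result, however, the antibodies must reach the cells before ST2 is measured. Your stained cells never meet them, and the cultured half supplies only a germline genotype, which activation cannot alter.

Go ahead with two cohorts. Keep the interval from infection to harvest and the staining panel the same, treat each mouse as a replicate, and include cohort in the analysis. Expand the other half with anti-CD3/CD28 and IL-2 just as you normally would.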